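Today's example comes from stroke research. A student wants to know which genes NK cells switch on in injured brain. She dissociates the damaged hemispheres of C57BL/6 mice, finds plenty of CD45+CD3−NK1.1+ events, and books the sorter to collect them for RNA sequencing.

Most people would sort that gate directly, but nothing in it excludes myeloid cells. In symptomatic SOD1-G93A cord, microglia and CD45-high F4/80+ cells can be NK1.1-positive. Microglia also upregulate its gene, Klrb1c, so Fc blocking is no remedy. Her events need not be innate lymphocytes at all.

Reports conflict even in that ALS model, so she must test this in stroke. She should backgate onto CD45 versus CX3CR1, inspect F4/80, and measure Klrb1c in sorted myeloid cells. For sequencing, she should collect nonmyeloid CD3−NK1.1+ cells bearing both NKp46 and CD49b.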